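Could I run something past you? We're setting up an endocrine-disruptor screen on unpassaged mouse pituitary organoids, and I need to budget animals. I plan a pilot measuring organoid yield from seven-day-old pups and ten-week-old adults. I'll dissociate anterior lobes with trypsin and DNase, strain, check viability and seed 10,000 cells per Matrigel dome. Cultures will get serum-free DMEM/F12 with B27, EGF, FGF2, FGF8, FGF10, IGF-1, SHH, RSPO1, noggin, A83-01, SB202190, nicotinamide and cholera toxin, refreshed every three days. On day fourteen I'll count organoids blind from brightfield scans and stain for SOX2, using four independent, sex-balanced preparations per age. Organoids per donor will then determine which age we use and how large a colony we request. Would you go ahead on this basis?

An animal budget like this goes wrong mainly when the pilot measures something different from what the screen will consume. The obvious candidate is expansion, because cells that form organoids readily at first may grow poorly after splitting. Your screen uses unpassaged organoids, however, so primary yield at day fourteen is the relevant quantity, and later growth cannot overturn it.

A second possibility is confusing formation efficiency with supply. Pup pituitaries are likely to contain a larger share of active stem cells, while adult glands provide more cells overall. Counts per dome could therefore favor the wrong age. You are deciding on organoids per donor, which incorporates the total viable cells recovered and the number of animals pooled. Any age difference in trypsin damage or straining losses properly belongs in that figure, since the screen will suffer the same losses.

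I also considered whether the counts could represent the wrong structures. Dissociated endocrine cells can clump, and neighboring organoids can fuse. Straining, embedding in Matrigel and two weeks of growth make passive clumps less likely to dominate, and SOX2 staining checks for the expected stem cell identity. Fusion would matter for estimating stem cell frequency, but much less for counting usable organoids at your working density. That leaves the medium. Could this factor-rich recipe hold one age back? The ingredients alone cannot tell us, but it has been found experimentally that the full adult recipe suppresses organoid formation from week-old pups. They form many times more when the FGFs, SHH, IGF-1, noggin, A83-01 and nicotinamide are left out. Adult yield does not detectably change, so an adult-only budget would be safe. Nor is leaner always better, since neonatal cells still need RSPO1, EGF, SB202190 and cholera toxin. The evidence is narrow and may not extend to other ages or tissues, but primary cultures from seven-day-old pups are exactly where it applies. You risk overlooking your best donors and overstating the colony.

I would divide all four preparations per age between the full recipe and your B27 base with just those four required factors at their current doses. Seed 10,000 cells per dome, count on day fourteen, and choose age and medium together by yield per donor.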